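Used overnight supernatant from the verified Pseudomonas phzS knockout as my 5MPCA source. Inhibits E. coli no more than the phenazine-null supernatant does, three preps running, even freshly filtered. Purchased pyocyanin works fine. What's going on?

Most likely there's very little 5MPCA in your supernatant. Even a correct phzS knockout can fail to accumulate it overnight, perhaps because production needs partly intact PhzS or Pseudomonas converts it to something else. Filtering freshly fixes neither. This varies between labs, so check by LC-MS for m/z 239.0815, injecting immediately. Your pyocyanin result only shows that the assay detects a redox-active phenazine.

If it's missing, switch to E. coli K-12 constitutively expressing phzA-G, phzM and phzS frameshifted at nucleotide 998 from a low- to medium-copy plasmid. Grow overnight in LB at 30 °C, keeping selection for yield if your target tolerates it. Filter, confirm the peak and add 5 mM dithiothreitol just before use, since reduction increases activity. Titrate from undiluted with good aeration, against identically treated empty-vector filtrate and dithiothreitol alone. Attribute effects to the mixture of 5MPCA and its red derivatives.

While you clone, I'd consider these:

- It appears only briefly. Harvest from late exponential into early stationary phase, keep samples cold and dark, and assay within minutes. Red color doesn't measure intact 5MPCA.
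- The whole pathway is running poorly. Check that the parent turns blue-green under the same conditions. If it doesn't, improve aeration or try King's A medium.
- The dose is too low for E. coli, which pumps out many phenazines. Try a tolC mutant and a higher supernatant fraction, topping up nutrients. Also compare your null supernatant with plain medium, since strong background inhibition could hide a small effect.

Live cells may still supply the compound. Grow the knockout, parent and null on agar, then spot wild-type and tolC E. coli close by, or separate them with a 0.2 µm membrane. Include a phzM mutant to separate out PCA effects. Inhibition by the live knockout beyond those controls suggests transient or coculture-dependent production. Inhibition of only tolC points to dose and efflux.

For dose responses, phenazine methosulfate is a common stand-in. Make it fresh, protect it from light and report it as an analog. I wouldn't do a fourth overnight knockout prep or conclude yet that E. coli is resistant.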